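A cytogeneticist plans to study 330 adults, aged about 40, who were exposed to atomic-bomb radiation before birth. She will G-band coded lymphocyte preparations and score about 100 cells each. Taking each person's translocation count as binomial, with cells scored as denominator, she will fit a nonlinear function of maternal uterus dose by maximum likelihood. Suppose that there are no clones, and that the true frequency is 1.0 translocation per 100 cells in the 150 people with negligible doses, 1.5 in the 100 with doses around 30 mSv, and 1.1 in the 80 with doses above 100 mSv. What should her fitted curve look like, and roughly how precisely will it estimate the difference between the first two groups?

Your three groups should yield about 150 translocations in 15,000 cells, 150 in 10,000 and 88 in 8,000. One concern is that a cell can carry several translocations, whereas the binomial allows only one event per cell. At these frequencies, however, only about one cell in 10,000 would carry two independent events, and the binomial variance is just 1 to 1.5% below the Poisson variance. Frequencies would need to be tens of times higher for the choice to matter.

The groups could also differ in background frequency or scoring efficiency. Their similar ages limit the first, and coding should spread scoring errors evenly. Missed translocations would shrink the absolute difference proportionally, but G-banding would have to miss about a third more in the middle group to erase it.

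Provided your function can turn downward, expect a hump that starts near 1.0 per 100 cells, rises to about 1.5 around 30 mSv and returns to about 1.1 above 100 mSv. The peak's exact position will be poorly determined. The first two groups should differ by about 0.5 per 100 cells, with a standard error near 0.15 and a 95% interval of roughly 0.2 to 0.8. A Poisson fit would give practically the same answer.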